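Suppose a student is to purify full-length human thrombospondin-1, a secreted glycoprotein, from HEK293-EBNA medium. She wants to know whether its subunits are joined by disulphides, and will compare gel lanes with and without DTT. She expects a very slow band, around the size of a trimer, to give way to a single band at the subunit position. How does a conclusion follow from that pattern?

Begin with what the reagents do. SDS and heat disrupt noncovalent contacts but leave disulphides intact. Three linked subunits, each of mass M, therefore travel as one species of mass 3M. DTT breaks the links, and each subunit then travels alone with mass M. Since the subunits are identical, they form one band.

Arguing backwards from migration to chain structure can fail when a modest shift is taken as evidence of proteolytic processing. Soluble, C-terminally truncated human α2δ-1 from the same host runs about 20 kDa lower on reduction, for an unknown reason, although it is mostly uncleaved. A cleavage claim for that protein needs a C-terminal blot and intact masses, each with and without reduction.

Here, however, the protein is a thrombospondin, an established disulphide-linked oligomer. Its faster migration after reduction does reflect chain separation, and the predicted change from 3M to M accounts for the pattern. The student should run the ordinary pair of lanes and read the collapse to subunit size as evidence of disulphide-linked assembly.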